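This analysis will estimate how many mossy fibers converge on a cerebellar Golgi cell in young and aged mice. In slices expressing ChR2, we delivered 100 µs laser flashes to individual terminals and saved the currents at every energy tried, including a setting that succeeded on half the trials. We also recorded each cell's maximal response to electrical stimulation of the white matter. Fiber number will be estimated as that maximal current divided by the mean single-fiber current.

The denominator will come from each terminal's recruitment plateau, where success amplitude and failure rate stop changing with energy and latency is short and steady. Terminals lacking a plateau will be excluded. We will not use the half-success setting, because near-threshold successes can be late, jittery and miniature-sized. Currents around 40% of unitary size would inflate fiber counts about 2.5-fold. Isolation will instead require that plateau responses vanish when the small spot moves about one diameter. Because evidence for this effect is mixed, we will check it by plotting our own success amplitudes and latencies against energy.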